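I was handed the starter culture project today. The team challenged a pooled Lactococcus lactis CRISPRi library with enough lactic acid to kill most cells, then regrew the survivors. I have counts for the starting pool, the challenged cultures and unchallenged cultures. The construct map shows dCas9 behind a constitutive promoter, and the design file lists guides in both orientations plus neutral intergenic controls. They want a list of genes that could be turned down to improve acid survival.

My instinct is to keep just the strong guides, those pairing with the coding strand. But with dCas9 always on, their ribosomal members will have disappeared before the acid arrived. I would lose translation, which is exactly where I should expect protection.

The template-strand guides give me a way in. Their repression is mild enough for cells to persist, yet ribosomal genes are sensitive enough to feel it. I will treat them as a separate set of weak alleles and keep them out of my null.

I need log2(challenged/unchallenged) for each guide's frequency. I will average strong guides wherever two or more are well counted, and use flagged template-strand averages for essential genes without them. Subtracting the intergenic mean and dividing by the intergenic standard deviation gives Z. Corrected Mann-Whitney tests give significance.

Then I will plot the weak guides by function, so inactive ones cannot bury a ribosomal rise. The direct evidence comes from antibiotics in one species, so acid needs checking. I will request inducible knockdowns tuned to 50–90% of control fitness and count surviving colonies, which also separates protection from mere slow growth.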